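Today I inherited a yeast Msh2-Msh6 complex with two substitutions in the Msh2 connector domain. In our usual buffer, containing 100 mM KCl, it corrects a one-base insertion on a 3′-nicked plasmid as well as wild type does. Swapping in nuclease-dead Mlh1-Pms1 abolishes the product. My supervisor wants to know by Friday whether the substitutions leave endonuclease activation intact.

I cannot say yet. The dead nuclease tells me that repair needs Mlh1-Pms1, but a serious activation defect could still be invisible at this salt. I will tally KCl from every addition, then run both complexes at totals of 100 and 140 mM, three times each, in repair and in direct nicking. If (mutant − background)/(wild type − background) shrinks at 140 mM, the defect is salt-sensitive. That upper value has little precedent, so I must check that wild type tolerates it. A pass throughout would still need genetic confirmation.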